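A biochemist would naturally assume that attaching a bulky green fluorescent protein to the enzyme SOD1 would move it well clear of a mouse cell's own SOD1 on a gel. But folded proteins travel according to charge and shape too. The two nearly coincide, and the cell's activity gets booked to the tagged version.

Plant scientists can be fooled while coaxing leaves to make taxadiene, a drug precursor. An enzyme added to boost production raises a native compound with nearly the same chromatographic timing and main ions, so the yield appears to climb. Both measurements answer to more things than the experimenter has in mind.

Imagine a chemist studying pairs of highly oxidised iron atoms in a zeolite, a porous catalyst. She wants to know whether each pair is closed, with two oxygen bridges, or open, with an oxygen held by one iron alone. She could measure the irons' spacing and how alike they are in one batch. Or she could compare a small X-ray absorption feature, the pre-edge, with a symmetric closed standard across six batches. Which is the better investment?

Six batches sound reassuring, but they repeat one kind of reading, and repetition cannot separate things that read alike. The open pair is her taxadiene, and a skewed closed pair its possible double, since lopsided bonding of either kind strengthens the pre-edge. She risks explaining her catalyst with the wrong structure. Unlike overlapping bands, moreover, this ambiguity survives in a perfectly pure sample.

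Skewing a closed pair can make its calculated pre-edge about four times as intense, as strong as an open pair's. That figure comes from one enzyme model, and needs recalculating for a zeolite, but it is reason enough to take the first route. She should measure spacing with the extended X-ray spectrum, called EXAFS, and compare the irons by Mössbauer spectroscopy. Very unlike irons roughly 2.8–3.0 ångströms apart would suggest a skewed closed pair, and similar irons at 3.2 or more an open one.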